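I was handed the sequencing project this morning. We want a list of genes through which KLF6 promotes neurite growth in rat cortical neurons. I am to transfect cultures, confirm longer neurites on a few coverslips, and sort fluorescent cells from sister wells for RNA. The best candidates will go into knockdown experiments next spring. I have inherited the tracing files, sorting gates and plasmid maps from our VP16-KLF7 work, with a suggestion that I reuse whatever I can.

My gene list will only be useful if the KLF6 I express actually drives growth. I could drop it into the old 2A-mCherry cassette, but that arrangement can erase most of KLF6's growth effect, even though VP16-KLF7 tolerates it. I might sort bright red cells and miss the very genes we want.

So I will express wildtype KLF6 from CMV, untagged and with its stop codon intact. A separate EGFP plasmid will mark the cells, at 1 µg for every 4 µg of KLF6 plasmid. Controls get EBFP in place of KLF6, with equal total DNA.

Before paying for libraries, I need staining that shows raised KLF6 in green cells, ideally over nine in ten. I also need the phenotype. I will use day 7 neurons from three litters, trace βIII-tubulin in at least 200 green cells per condition after three days, and compare culture means.

The evidence against the linked design is narrow. If sorting demands it, I will measure lengths with both constructs and switch only if (linked − control)/(untagged − control) is near one.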